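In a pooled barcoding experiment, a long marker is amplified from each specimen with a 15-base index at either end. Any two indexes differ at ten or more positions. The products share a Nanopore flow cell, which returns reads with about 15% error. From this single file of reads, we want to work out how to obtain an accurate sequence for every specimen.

Indexes are misread too, averaging 15 × 0.15 ≈ 2 errors and sometimes many more. Separation d protects against k edits when 2k + 1 ≤ d, but only for correctly located indexes carrying at most k errors. Indels also shrink separation. Allowing four edits can therefore mix specimens, making consensus error roughly tenfold worse, although evidence for that size is limited. So require both indexes within two edits, and obtain depth through further sequencing: 30 reads minimum, preferably 100 or more. Compare subsampled consensuses with independent references to find where accuracy plateaus.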